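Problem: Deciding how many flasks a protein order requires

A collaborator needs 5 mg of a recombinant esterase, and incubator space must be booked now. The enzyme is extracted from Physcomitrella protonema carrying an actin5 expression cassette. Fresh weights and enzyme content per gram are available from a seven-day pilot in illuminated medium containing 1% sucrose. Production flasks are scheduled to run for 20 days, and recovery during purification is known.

The usual estimate multiplies the pilot's enzyme content by the projected final biomass, which wrongly assumes that the content will hold. With 1% sucrose, this moss can produce normally for a week and contain next to nothing before the third week ends. Glucose also depresses product, with little gain in growth.

Repeat the pilot before fixing the flask count.

1. Switch to sugar-free Knop with microelements and 1 g/L MES at pH 5.5, in the light.
2. Run triplicates with and without an early dose of 10 µM 1-naphthaleneacetic acid. This auxin can increase product, whereas sugar can lower it, although both induce caulonema.
3. Include three flasks of the original recipe, because the sugar effect is established for just one line and protein.
4. Track enzyme, biomass and nitrate until day 20. Calculate yield per flask as mg enzyme per gram fresh weight × grams harvested.
5. Take the best condition at its peak. Flasks required = 5 mg ÷ (mg per flask × fractional recovery). Round up and allow spares for variation.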